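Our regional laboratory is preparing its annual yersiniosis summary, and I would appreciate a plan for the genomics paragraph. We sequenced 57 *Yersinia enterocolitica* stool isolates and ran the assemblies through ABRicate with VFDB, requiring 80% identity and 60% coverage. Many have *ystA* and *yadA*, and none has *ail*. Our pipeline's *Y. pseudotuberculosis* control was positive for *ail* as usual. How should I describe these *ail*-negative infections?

Tables like yours can arise when a database holds another species' version of a gene, too divergent for yours to match. This screen can lose *ail* from every *Y. enterocolitica* carrier while still reporting your control and the other genes. Since *ystA* and plasmid-borne *yadA* normally accompany *ail*, I suspect missed calls.

Divergence remains an unproven cause, and database versions may differ, so test your installation:

1. Check which species supplied its *ail* entry.
2. Most importantly, rerun the same settings on a biotype 2/3 or 4 genome known to carry *ail*. A blank result invalidates all 57 negatives.
3. Annotate with Bakta, then align candidates to *Y. enterocolitica ail* to exclude OmpX and similar proteins. Use cutoffs that distinguish established carriers from non-carriers.
4. Reconcile the new calls with sequence types, *ystA*, *ystB* and plasmid genes.

Describe carriage as undetermined until then. The finished paragraph should state the confirmed number, methods, database version, thresholds and control results, without assigning biotype or clinical importance from *ail* alone.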